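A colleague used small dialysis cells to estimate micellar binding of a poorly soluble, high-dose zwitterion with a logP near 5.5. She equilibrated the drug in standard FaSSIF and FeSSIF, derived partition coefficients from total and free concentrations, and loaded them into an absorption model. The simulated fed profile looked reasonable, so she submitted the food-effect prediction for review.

A reasonable fed profile proves little, because permeability-limited absorption barely responds to these coefficients. Her media lack oleic acid, which can halve fasted solubilization, so she may be overstating fasted exposure and understating the food effect. She should run matched cells with and without oleic acid and cholesterol, using 0.53 and 0.027 mg/mL fasted (pH 6.5), and 6.5 and 0.72 mg/mL fed (pH 5, 6.5 and 7, since the direction can change). Each fasted and fed pair needs its own fit. The effect is sparsely documented, so fasted clinical exposure should decide between the sets.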